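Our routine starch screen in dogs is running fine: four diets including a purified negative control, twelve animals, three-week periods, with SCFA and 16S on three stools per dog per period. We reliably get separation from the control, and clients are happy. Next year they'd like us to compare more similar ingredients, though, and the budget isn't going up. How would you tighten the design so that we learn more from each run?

I'd keep the twelve dogs and four diets, pool the three stools within each period, and put the savings into more dog-periods on the comparisons that matter. Similar ingredients will differ far less from each other than from your control, and repeat stools only reduce day-to-day noise.

First, use your existing data to estimate the variation between dogs, between periods within a dog, and between days. As a guide, twelve dogs in a crossover give 80% power for a difference of about 0.9 standard deviations of the paired differences, and halving that takes roughly four times the dogs.

- Use a Williams Latin square if you don't already, with three dogs per sequence, to balance period and carryover effects.
- Pool equal weights of homogenized stool, cutting 144 samples to 48 per assay, and keep individual aliquots frozen. If daily variation dominates, pool five stools.
- Agree on one primary endpoint, such as butyrate, and two or three contrasts beforehand. Fit diet and period as fixed effects and dog as random, and treat 16S as exploratory.
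- Use one base mix and assay resistant starch in the finished foods, because processing differences can exceed ingredient differences. Choose a dose below the plateau, where ingredients can still separate.
- Run all of each dog's samples in one analytical batch, with a common fecal pool to track drift.

If you have earlier samples showing that SCFA settle by day 14, shorten the periods. Six two-week periods fit the same twelve weeks and let every dog repeat the two closest diets. Keep three weeks when the microbiota are the client's main interest.

If your purified control replaces starch with dextrose, it can cause diarrhea, probably osmotic, lowering SCFA and shifting the microbiota so that every starch looks beneficial. The evidence is mixed, so check your own stool scores, fecal dry matter, intake and weights by diet. If control stools are loose, reanalyze the tolerated diets separately, including your variance estimates, and pilot a pregelatinized starch control.

If its stools are normal, I'd retain the purified control, since it shows that a run worked when the candidates tie. If clients only want rankings, replace it with a standard reference starch carried across runs. Ask them now for the smallest difference that would change their choice, so that a tie with a narrow confidence interval becomes a useful finding of equivalence.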